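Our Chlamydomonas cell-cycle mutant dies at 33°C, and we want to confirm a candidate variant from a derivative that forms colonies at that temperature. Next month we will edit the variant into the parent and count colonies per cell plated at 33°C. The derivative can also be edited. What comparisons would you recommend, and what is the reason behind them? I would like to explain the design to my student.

Plate edited and parental cells together at 33°C and slightly cooler, on separate plates. In C. elegans, a recreated suppressor can barely work at the usual temperature yet clearly rescue half a degree lower. That rests on one allele, so your alga needs checking. Why the original isolate does better is unsettled: it might have additional helpful variants, or the edited line might carry a harmful one.

Keep your candidate if it clearly beats the parent at either temperature. Otherwise, revert it in the derivative, and keep it only if rescue at 33°C falls clearly below the unreverted derivative's.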